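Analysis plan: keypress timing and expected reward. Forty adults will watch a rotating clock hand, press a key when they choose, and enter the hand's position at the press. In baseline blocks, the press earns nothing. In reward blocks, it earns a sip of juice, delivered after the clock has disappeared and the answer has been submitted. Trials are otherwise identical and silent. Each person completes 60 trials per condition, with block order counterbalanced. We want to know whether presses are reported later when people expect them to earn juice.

We will compare baseline-corrected means.

That approach can mislead when an action and its outcome both occur before the report. People may occasionally give the time of the wrong event, moving the mean by roughly the error rate times the delay. Such designs need trial-level fits comparing false-report, null and causal-inference models. Here, the juice arrives after the answer is submitted and has no clock position. The press is the only event available to report in either condition, so those fits are unnecessary.

1. For every trial, subtract the true clock position at the press from the reported position. Wrap the difference to between −180 and 180 degrees, then multiply by the rotation period in milliseconds divided by 360. Positive errors indicate late reports.

2. Remove trials with no press, no answer or a logged equipment fault, and report the counts by condition.

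3. Calculate each person's mean error in baseline blocks and in reward blocks.

4. Subtract the baseline mean from the reward mean. This removes any constant personal tendency to read the clock early or late.

5. Plot the individual differences to check for strong skew or extreme values. If either appears, add a bootstrap confidence interval, resampling participants.

6. Test the differences against zero with a two-sided, one-sample t test at the 0.05 level.

7. Report both condition means and the average shift in milliseconds, with its 95% confidence interval.

A reliably positive shift will support the conclusion that presses are reported later when juice is expected. If the interval includes zero, we will state which effect sizes remain compatible with the data.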